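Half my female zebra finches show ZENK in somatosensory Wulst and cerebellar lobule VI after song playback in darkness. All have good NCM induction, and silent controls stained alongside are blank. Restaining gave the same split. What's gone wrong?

Probably nothing has gone wrong with the staining. My best bet is that half your females moved, since song can set zebra finches hopping even in darkness. Hopping and wing movements induce ZENK in the anterior, somatosensory Wulst and cerebellum, including lobule VI. Blank controls, good NCM induction and a repeatable split all argue for real expression.

1. Check any recordings, scoring hops, wing movements and preening blind to staining. Audio alone may reveal perch landings. Activity should track Wulst and cerebellar counts much better than NCM counts.
2. Look beside the song system's usual locations, especially in the anterior striatum. Labeling there would support movement and is easily mistaken for an auditory response.
3. If activity doesn't explain it, compare the split with chamber, song exemplar and time to perfusion. A chamber effect could mean speaker vibration reaching the perch, so mount the speaker separately and match sound levels.

Next time, acclimate birds overnight, film under infrared from an hour before playback, and keep collection time fixed, usually at 90 minutes after onset. A few silent birds that are moving about would test whether movement alone is sufficient. Avoid restraint, which adds stress and can alter auditory responses.

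To map hearing, compare only awake, still birds in both groups, setting the cutoff beforehand from resting controls. Report movers separately, since still birds may be less responsive. Your split suggests testing about twice the playback birds you need.

If your question is the whole response to song, keep all the birds. The split may even be useful, since movement could reflect how strongly each female responds to that song.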